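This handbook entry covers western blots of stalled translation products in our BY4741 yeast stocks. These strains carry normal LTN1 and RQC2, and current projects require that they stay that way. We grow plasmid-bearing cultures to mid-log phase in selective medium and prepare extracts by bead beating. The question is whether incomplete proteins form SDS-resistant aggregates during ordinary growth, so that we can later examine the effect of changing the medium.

The choice of reporter matters most. Removing lysines protects chains from Ltn1 and favours Rqc2's alanine-threonine (CAT) tails, but does not ensure visible aggregates. Avoid lysine-free GFP stalled at rare arginine codons, which accumulates poorly and under-reports aggregation.

1. Start with HA-tagged Protein A ZZ, because it remains abundant without lysines. Change each lysine to arginine using yeast-preferred codons, which avoids additional stalls. Check that the tag and junctions contain no lysines.
2. Append a hammerhead ribozyme and in-frame GFP, with no stop between. Cleavage leaves an end where ribosomes stall, with no poly(A) to encode lysines.
3. Prepare four plasmids, with or without lysines and with or without a stop before the ribozyme. These separate the effects of substitution from those of stalling.
4. Blot the two stop controls first. Expect similar carrier-sized bands, since a much fainter lysine-free band signals an unsuitable carrier.
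5. Clear extracts at about 1,000 g for five minutes, because 16,000 g pellets the aggregates. Boil in SDS, transfer the stacking gel too, and probe for HA.
6. Score the smear just above monomer size separately from the much slower aggregate smear, because tails alone do not prove aggregation. Expect little sharp monomer from the lysine-free stalled chain, and little lysine-containing stalled chain at all. A discrete full-length fusion comes from uncleaved mRNA.
7. Check that both smears vanish in an rqc2Δ control, which verifies their origin.
8. If only tails appear, try proteasome inhibition plus immunoprecipitation, bearing in mind that this disturbs proteostasis. Inhibition cannot be relied on to replace lysine removal.
9. Establish aggregates in untreated cells before varying the medium, or a reduction cannot be seen.

Support for this design is qualitative, and the separate roles of carrier and stall are unresolved. Pilot any modification beside the original.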